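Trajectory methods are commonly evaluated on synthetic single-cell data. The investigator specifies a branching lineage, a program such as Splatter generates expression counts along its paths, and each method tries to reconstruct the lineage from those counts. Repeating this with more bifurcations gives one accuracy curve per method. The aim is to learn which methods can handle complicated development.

Each simulated segment ends at its starting profile altered by random expression changes. Nothing repels it from other segments, so adding branches multiplies the opportunities for near-collisions. Methods see only expression, so some mistake this proximity for ancestry far more readily than others. Each curve therefore mixes the effects of complexity and collisions.

To separate them, compute f = (nearest-neighbour edges between branches sharing no branchpoint)/(all neighbour edges), an unvalidated proxy worth checking visually. Compare methods where f is near zero. Because collisions depend on how trees are generated, repeat both steps with a different simulator.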